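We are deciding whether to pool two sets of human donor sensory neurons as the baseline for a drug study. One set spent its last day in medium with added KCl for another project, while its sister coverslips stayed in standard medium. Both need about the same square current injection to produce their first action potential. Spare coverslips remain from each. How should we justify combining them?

Matching first-spike currents is the customary justification, but sudden injections can fire even neurons that have become unresponsive to gradual input. Before pooling, test each spare cell with 1 s ramps as well, in 100 pA increments up to 10 nA. Extend square pulses to fourfold rheobase and count spikes. Cells firing only to pulses stay in the analysis, with ramp thresholds censored at 10 nA. Keep the sets separate if ramp thresholds rise or repetitive firing falls. Similar responder percentages alone are weak reassurance, since that measure is less established in human neurons.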